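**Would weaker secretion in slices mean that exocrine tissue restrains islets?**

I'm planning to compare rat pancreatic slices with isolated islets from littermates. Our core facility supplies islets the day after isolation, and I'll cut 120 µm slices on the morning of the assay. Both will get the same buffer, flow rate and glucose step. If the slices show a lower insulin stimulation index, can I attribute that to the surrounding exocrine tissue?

**Best answer**

One preparation will be much fresher from its ordeal than the other. Cells often do their specialised jobs badly just after being disturbed, which is easily mistaken for an inherent limitation. Muscle precursors transfected with a polymer while detached, for example, can make far fewer fibres than attached ones, possibly because of the handling.

Your slices resemble the detached cells, while your islets get a night to settle. The resulting gap could look like exocrine inhibition.

In human slices, cutting causes a temporary drop in glucose-stimulated secretion, probably stress-related, that a few hours of washing don't seem to reverse. Their baseline should be measured after about 24 hours in well-oxygenated culture. For rats this is only a suspicion, so split consecutive slices between same-day and rested runs. Use gas-permeable dishes at 30 °C, with protease inhibitors and medium changes every 8–12 hours. If resting raises the index, use rested slices for the comparison with islets.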